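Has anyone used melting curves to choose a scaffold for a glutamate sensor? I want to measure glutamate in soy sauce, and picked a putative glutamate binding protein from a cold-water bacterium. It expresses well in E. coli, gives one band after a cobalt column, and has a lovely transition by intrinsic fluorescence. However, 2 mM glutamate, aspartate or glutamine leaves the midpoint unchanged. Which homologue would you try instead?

Most people would switch scaffolds, reasoning that 2 mM ligand should reveal binding even if some sites were already filled. The trouble is that this equilibrium argument can fail in practice. A routinely purified binding protein may look inert, yet shift around 10 °C with the same ligand after extensive dialysis. The likely cause is a retained host metabolite, and E. coli is full of glutamate.

Put your current protein through four consecutive dialyses with plenty of stirring. One may not do, because vacant sites catch the ligand before it leaves the bag. Then repeat your three compounds at 1–2 mM with 20–40 µM protein, followed by the other amino acids.

If you still see nothing, unfold with 6 M guanidine hydrochloride, dialyse twice to refold, filter, make sure the melt is cooperative, and retest. Follow any shift from about 2 °C upward with calorimetry, since degrees will not tell you your sensor's affinity.

This behaviour is documented for only a few proteins, so save some untreated stock and run it alongside to see whether yours does it.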